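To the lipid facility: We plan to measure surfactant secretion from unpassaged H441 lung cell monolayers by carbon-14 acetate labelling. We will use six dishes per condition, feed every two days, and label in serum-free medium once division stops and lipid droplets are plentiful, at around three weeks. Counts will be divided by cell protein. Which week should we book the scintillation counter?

Serum lipid is the usual concern, but your labelling medium contains no serum. Before booking, though, consider that appearance is setting the date for a measurement of performance. Something can look ready while a later step in its work is failing. A designed protein can be folded and heat-stable yet barely bind its target, possibly because its helices are misaligned.

Your droplets show storage, whereas secretion also needs fresh synthesis and export. You could be reserving the counter for cells past their best.

In unpassaged A549 lung cells in DMEM, secretion per unit protein peaks near day 7, and phosphatidylglycerol synthesis almost vanishes by day 25. Their late arrest and lipid stores accompany metabolic decline and death. For H441 this is only a suspicion, so book a pilot first. Harvest on days 4, 7, 10 and 21, each after 48 hours of labelling. Stain unlabelled companion wells with annexin V and propidium iodide, since dying cells can shed lipid. Then schedule the main run for the age when healthy cultures secrete most.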